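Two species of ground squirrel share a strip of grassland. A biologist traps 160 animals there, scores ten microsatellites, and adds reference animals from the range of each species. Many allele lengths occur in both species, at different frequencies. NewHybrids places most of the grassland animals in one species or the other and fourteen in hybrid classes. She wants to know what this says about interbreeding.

Repeats lengthen and shorten, so isolated species acquire identical allele lengths. Across only ten loci, some pure animals therefore look mixed, with probability f. Thus N pure animals yield about N × f false hybrids. Limited evidence suggests f can reach roughly 0.1, giving sixteen here without any interbreeding.

Measure f by simulating pure genotypes from the references, analyzing them identically and taking the fraction called hybrid. Doubt that any hybrids exist until the count exceeds N × f beyond its uncertainty and the calls persist in Structure (K = 2) and in subsets. Ideally, confirm them with thousands of SNPs.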